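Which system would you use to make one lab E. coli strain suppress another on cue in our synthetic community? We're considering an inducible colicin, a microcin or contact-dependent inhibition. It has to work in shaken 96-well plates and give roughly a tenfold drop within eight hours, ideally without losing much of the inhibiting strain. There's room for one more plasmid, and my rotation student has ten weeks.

I'd use an inducible colicin, probably E2 or E7, since both work quickly in shaken liquid. Native release kills the producer, but they are potent enough that sacrificing a small fraction should suffice.

1. Put the colicin under a tight promoter, such as a rhamnose or tetracycline promoter, on a compatible low-copy plasmid. Express its immunity gene constitutively.
2. Build versions with and without the lysis gene in parallel. Background leakage may release enough without it; otherwise, titrate induction of the lysis version.
3. Spot producer lysate on every community member early. The target needs BtuB and the Tol system, and any E. coli you want spared needs immunity or resistance.
4. Start cocultures near OD600 0.02, at 1:10, 1:1 and 10:1, across an inducer series. Include uninduced and empty-vector controls.
5. Count both strains on selective plates at 0, 4, 8 and 24 hours. Wash or trypsin-treat samples so killing doesn't continue on the plate.

Allow four weeks for cloning and the rest for tuning. Watch for killing before induction, and expect resistant btuB mutants in longer runs.

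Microcin V is the better fallback if producer loss proves unacceptable, as it is secreted without lysis, though it needs its exporter and works best in low iron. I'd choose contact-dependent inhibition only if suppression must stay local, because the genes are large and killing depends on density.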